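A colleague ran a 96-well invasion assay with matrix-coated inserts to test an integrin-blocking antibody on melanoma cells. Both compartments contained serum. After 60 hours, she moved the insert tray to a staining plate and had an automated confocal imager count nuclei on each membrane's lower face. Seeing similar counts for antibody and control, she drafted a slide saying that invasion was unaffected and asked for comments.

Count the cells in the original receiver plate before presenting this. Blocking integrins may make cells fall off after invading, and an imager focused on the membrane cannot see those left behind in another plate.

Collect each well's medium and count viable floating cells, then image its whole floor. Add both numbers to the underside count, scaled to the full membrane, and compare these sums, showing the components too. Similar membranes can conceal different totals. If the receiver plate is gone, limit the slide to underside retention and rerun the assay.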